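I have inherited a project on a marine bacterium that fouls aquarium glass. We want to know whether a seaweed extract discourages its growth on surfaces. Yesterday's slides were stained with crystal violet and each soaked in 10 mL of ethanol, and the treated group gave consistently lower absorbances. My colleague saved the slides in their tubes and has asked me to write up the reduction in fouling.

Lower readings could mean that less dye was bound, or that less came off. The seaweed extract might alter the slime so that ethanol removes a smaller proportion, and consistent replicates cannot distinguish those explanations. I have no evidence yet about retention in this organism, but the saved slides let me check.

I will drain them and look at them over a white card. Whatever I see, all treated and control slides go into 10 mL of 10% (v/v) acetic acid for an hour, with the stained area submerged. I will measure at 570 nm, zeroed on that acid, and repeat throughout if purple remains. Uninoculated slides with and without extract will provide background values.

Standards prepared in each solvent will turn corrected absorbances into concentrations. Multiplying by volume and any dilution gives masses that I can add for each slide.

If treated totals are still lower, the reduction in staining holds. If the acid closes the gap, unequal release explains the apparent benefit. My write-up will show both fractions either way.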